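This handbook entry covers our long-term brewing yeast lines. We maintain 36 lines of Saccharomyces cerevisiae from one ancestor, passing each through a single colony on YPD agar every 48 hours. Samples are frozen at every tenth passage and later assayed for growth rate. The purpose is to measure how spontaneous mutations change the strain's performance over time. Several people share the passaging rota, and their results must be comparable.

Always propagate from a mixed suspension of the complete colony. A dab with a loop selects cells by location, even on a randomly chosen colony. Habitual center dabs can produce slower, more stress-resistant lines, while habitual edge dabs can hide a loss of growth. This expectation rests on limited bacterial evidence, and its size in yeast is unknown. Parallel center and edge lines would test it.

1. **Draw a cross on each plate before inoculating it.** Use the nearest isolated colony, so that appearance cannot sway you.
2. **Harvest the complete colony at 48 hours.** Include the margin and avoid adjacent colonies. Leaving the margin behind favors the starved interior.
3. **Vortex in 1 mL of sterile phosphate-buffered saline until fully dispersed.** This is the essential step, because it gives all viable cells equal odds of continuing the line. Check for clumps under the microscope.
4. **Spread without delay.** Establish the dilution in a trial run, since tomorrow's operator needs colonies far enough apart to lift cleanly.
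5. **Plate a dilution series whenever you freeze stocks.** The viable count per colony, N, gives approximately log₂N generations per passage.
6. **Express changes per generation.** Passages containing different numbers of doublings cannot be compared directly.
7. **Model the remaining selection.** Mixing cannot undo the advantage that fast mutants had while the colony grew. Simulate growth to N followed by one random founder, for the full number of passages, with and without growth effects. Compare average fitness, variance among lines and the proportion outgrowing the ancestor with the assays.
8. **Sequence the final lines.** Growth data can fit several pairings of mutation rate and beneficial fraction, so give the compatible range alongside direct mutation counts.
9. **Label any older lines with the region that was picked.** Test their stress survival against the ancestor's, because their handling may have shaped them.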